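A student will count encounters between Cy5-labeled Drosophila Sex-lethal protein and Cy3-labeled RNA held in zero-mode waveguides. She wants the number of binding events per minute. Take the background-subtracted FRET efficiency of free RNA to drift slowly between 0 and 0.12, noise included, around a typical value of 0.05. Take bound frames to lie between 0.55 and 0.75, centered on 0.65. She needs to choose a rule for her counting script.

**Question 1. Where would the standard threshold lie, and how much room does it leave?**

It lies midway between 0.05 and 0.65, at 0.35. The highest free value is 0.12 and the lowest bound value is 0.55, so there is a margin of at least 0.2 on either side.

**Question 2. Drift can spoil event counts. Will it spoil these?**

It will not. Trouble comes when acceptor light varies with no matching loss of donor light and lifts the apparent efficiency near or over the threshold. Then one has to insist on a donor drop before accepting an event. Here the whole range of the baseline, including its noise, remains far below 0.35, while bound frames remain well above. Whatever produces this drift, it changes no assignments.

**Question 3. What should her script do?**

It should omit donor blinks and bleached frames, then divide the corrected acceptor intensity by the total corrected intensity. Each upward crossing of 0.35 counts as one event, and the total is divided by the usable recording time. She should apply that threshold as it stands, with no trace-by-trace adjustment.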